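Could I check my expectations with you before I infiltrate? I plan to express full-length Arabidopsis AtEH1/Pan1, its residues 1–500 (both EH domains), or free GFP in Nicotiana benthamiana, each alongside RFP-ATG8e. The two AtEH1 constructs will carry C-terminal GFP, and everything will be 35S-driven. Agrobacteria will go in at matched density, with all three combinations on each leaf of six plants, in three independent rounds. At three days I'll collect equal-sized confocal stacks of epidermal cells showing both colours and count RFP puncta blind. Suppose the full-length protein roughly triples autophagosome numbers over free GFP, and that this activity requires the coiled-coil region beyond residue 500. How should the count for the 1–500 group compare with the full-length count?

Taking the free GFP count as one unit, full-length AtEH1 gives about three: one of baseline and two induced. The baseline includes whatever agroinfiltration and ATG8e overexpression provoke, and all groups share it. Residues 1–500 lack the region required for induction, so they should lose the two extra units. If control stacks held an illustrative 10 puncta, the comparison would be roughly 30 against 10.

The truncated fusion might be poorly made or cleaved, leaving fluorescent GFP that passes the two-colour selection. Intact fusion should run at roughly 80–85 kDa, against 27 kDa for released GFP. However, an inactive fragment and an absent fragment both give baseline counts, so even severe degradation would leave this prediction unchanged. It matters only when using the result as evidence that the deleted region is required. The EH domains are independently folding modules, so there is no particular reason to expect wholesale loss, and an anti-GFP blot would check it.

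The fragment could also compete with endogenous EH proteins for partners or lipids and depress basal autophagy. That would require substantial sequestration by a fragment lacking its coiled-coil assembly region, and nothing given points to it. Even halving the baseline would only move the ratio from a third to a sixth. Saturation is similarly unlikely to hide the difference, since tens of roughly micrometre-sized puncta are readily separated in an epidermal cell. Autophagosomes form and clear over minutes to tens of minutes, while expression has run for a day or more, so the counts should reflect a roughly steady pool.

The 1–500 group should therefore show about one third of the full-length count, close to free GFP.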